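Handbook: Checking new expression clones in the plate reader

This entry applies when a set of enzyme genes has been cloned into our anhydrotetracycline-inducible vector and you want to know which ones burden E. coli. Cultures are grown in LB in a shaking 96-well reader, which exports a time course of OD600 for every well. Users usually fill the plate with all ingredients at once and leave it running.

Each curve reflects the combined effects of protein, vector and inducer. When wells contain inducer from the beginning, even insert-free vector can slow growth and obscure differences between clones. Plasmid-free wells give no warning.

1. Start each clone and the empty vector in biological triplicate at OD600 0.05, leaving inducer out to protect the reference. Use cuvette-equivalent densities, because wells have a different light path.
2. At OD600 0.5, divide each culture between wells receiving 0.2 µg/mL inducer or solvent. This delay matters most, because it can avoid vector inhibition while leaving arrest detectable.
3. Read every 30 minutes for four hours, staying within the linear range so that ratios are meaningful.
4. Require matching empty-vector curves, because this density is not validated for plates. Otherwise, decrease the dose or delay further, and verify expression.
5. Calculate two-hour doublings as log2(final OD / induction OD), since growth soon stops being exponential. Flag clones whose induced-minus-solvent difference falls below the empty vector's.
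6. Subtle effects need longer, so try inducing empty vector at 0.1, 0.25 and 0.5, and adopt the earliest harmless density.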